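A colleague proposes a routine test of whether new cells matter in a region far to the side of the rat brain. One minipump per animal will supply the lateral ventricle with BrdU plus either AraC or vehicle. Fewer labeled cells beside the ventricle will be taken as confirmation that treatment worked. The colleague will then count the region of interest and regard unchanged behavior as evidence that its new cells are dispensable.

The proposed confirmation is taken in the wrong place. In rats, ventricular AraC can lower periventricular counts while those in the medial amygdala stay about the same, so success beside the ventricle cannot vouch for another lateral target. The pumped BrdU is unlikely to expose a miss, because it labels few or no lateral cells even in controls.

I recommend moving BrdU to once-daily intraperitoneal injections for all animals over the whole treatment period. Within the usual 50–200 mg/kg, pick the smallest dose that produces reliable counts without impairing growth, and regard the counts as relative.

A few AraC and vehicle rats should go through this first, at the age, dose and duration proposed. Keep the periventricular count as a positive control, and calculate 1 − (mean AraC count ÷ mean vehicle count) separately for it and the target. Failure in both warrants reviewing the pump, dose and sample size. Failure in the target alone warrants trying local infusion, with its own count to verify it.

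I would approve the behavioral study once the target's count is shown to fall.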